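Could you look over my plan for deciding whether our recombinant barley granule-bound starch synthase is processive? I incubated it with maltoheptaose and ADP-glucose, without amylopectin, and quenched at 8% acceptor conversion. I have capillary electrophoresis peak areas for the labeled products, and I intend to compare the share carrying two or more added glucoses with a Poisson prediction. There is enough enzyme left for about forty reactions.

That comparison could label a simple rate difference as processivity. Poisson statistics assume that all chains react equally fast, but barley activity roughly triples between seven glucose units (DP7) and eight. If products react r times faster, a distributive enzyme re-extends about rx/2 of them at low conversion x. For you, that means roughly a tenth, against Poisson's 4%. The mechanism also seems to turn processive near DP8, so maltoheptaose straddles two behaviors.

Spend your remaining enzyme this way.

1. Measure relative initial rates, k, on each available length at equal, subsaturating molarity. The threshold rests on limited evidence, so locate the jump yourself.
2. Run DP8 or longer beside maltotriose, each at 5 mM with 7.5 mM ADP-glucose. Sample from a few percent conversion, stopping before donor depletion.
3. Simulate distributive growth of the molar concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Compare both series at equal glucose incorporation, looking for an unexplained early tail.
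4. For the long acceptor, extrapolate the fraction of products with multiple additions to zero conversion. A positive intercept supports processivity at that length.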